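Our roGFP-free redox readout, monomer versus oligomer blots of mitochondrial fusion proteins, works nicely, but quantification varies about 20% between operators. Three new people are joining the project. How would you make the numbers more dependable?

I'd standardise harvesting first, since thiols keep reacting until blocked, and then the analysis.

1. Locate the variation by having current operators quantify one image, blot one lysate and harvest parallel dishes.
2. Fix the harvest timing, with fresh 20 mM N-ethylmaleimide in the cold wash and lysis buffer.
3. Use identical loading, heating, gels and wet transfer settings, since oligomers transfer less reliably.
4. Report oligomer over oligomer plus monomer within each lane, using set boxes, one background rule and a verified linear range.
5. Include aliquots of one pooled reference lysate on every gel.
6. Have newcomers match untreated and diamide-treated benchmarks to within about 10% before collecting data.

If differences persist, keep each treatment and its control with one operator, and have one person quantify everything blind.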